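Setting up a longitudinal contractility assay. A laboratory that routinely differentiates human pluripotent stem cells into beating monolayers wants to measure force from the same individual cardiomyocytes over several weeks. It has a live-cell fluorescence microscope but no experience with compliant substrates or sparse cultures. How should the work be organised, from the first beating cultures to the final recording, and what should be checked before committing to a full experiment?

Use traction microscopy on micropatterned gels, but establish cell survival first, because isolated cardiomyocytes often detach within a week or two.

Lactate-purify from around day 12 (glucose-free RPMI, B27, 4 mM lactate) while practising casting 10 kPa polyacrylamide containing fluorescent beads. Keep that medium throughout, feeding every two days, since cells returned to glucose can start stronger but weaken and die sooner. Covalently attach Matrigel rectangles of about 17 by 119 microns. Around day 17, seed sparsely with ROCK inhibitor overnight and allow three to five days' recovery. Record saved positions twice weekly through day 40 at 37°C, paced at 1 Hz, at 50 frames per second or more. Finally, remove the cells for an unstressed reference image.

Before committing, run a full-length untreated pilot in both media, as lactate's benefit varies between labs. Check gel stiffness, cell relocation, force drift and attrition, then seed enough to cover those losses, roughly threefold. If too few cells last, shorten the study or follow microtissues on flexible posts.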